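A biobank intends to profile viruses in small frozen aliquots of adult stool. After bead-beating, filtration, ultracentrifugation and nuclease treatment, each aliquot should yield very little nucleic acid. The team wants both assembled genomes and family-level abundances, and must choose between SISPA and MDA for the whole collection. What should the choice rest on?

Reads arise from whatever survives enrichment, multiplied by its gain during amplification. For a Microviridae phage and a dsDNA phage, then, final ratio = extract ratio × relative gain.

Either workflow can deliver about nine-tenths Microviridae reads, though that comparison involves only a few donors and laboratories see different outcomes. Matching final ratios leave both factors unknown, so measure the extract ratio yourself.

Send portions of a few extracts through each workflow. Quantify a resident phage of each type before and afterward, using short qPCR amplicons at several genome positions. Divide the final ratio by the extract ratio to obtain the gain. A rise with MDA alone favors SISPA. A rise with both rules out either for counting. No rise directs attention to enrichment or donors.

Is this certain to give true abundances? No. It follows only two phages and can't see losses before extraction.

Unless MDA alone skews the ratio, choose it for its tendency toward longer contigs and more complete genomes. In either case, take abundances from unamplified extract.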